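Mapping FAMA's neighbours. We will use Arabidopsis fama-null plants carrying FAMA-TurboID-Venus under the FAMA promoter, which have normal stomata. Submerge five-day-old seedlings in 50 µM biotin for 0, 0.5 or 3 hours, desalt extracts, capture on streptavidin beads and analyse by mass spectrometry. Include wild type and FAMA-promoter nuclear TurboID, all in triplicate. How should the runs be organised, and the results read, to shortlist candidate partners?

Let's start with the bait. TurboID and Venus together add roughly 60 kDa, which could obstruct FAMA's contacts and give us an unrepresentative neighbourhood. But fama-null plants cannot make normal guard cells, and ours do, with the fusion as their only FAMA. A disruption large enough to invalidate the map should have spoiled that rescue. We might lose an individual contact, but the tag gives us no reason to change the plan.

Next, TurboID will label nuclear bystanders, including some before we add biotin, because plants make their own. This could easily dominate a comparison with wild type alone. Our nuclear TurboID control covers it by sampling the same compartment in the same cells. We should compare its labelling strength with the bait's, since a much more active control can mask real partners. We should also treat time zero as basal labelling, which may already include partners.

We have three lines, three times and three replicates, making 27 samples. We process them in three blocks, each containing every condition, and randomise injections within blocks, with blanks to monitor carryover and a pooled sample to track drift. We search everything together with label-free quantification, then check that replicates cluster and FAMA is enriched.

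At each time, we keep proteins quantified in at least two bait replicates and enriched over wild type, then require enrichment over nuclear TurboID too. Twofold at a 5% false discovery rate is a reasonable starting threshold. Proteins consistently present with the bait but absent from controls should be retained and inspected separately. We rank highest those enriched at both 0.5 and 3 hours, with late-only hits as a broader second tier. Recovering a known partner such as ICE1/SCREAM would be reassuring. This should give us a sound shortlist of neighbours to test for direct binding.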